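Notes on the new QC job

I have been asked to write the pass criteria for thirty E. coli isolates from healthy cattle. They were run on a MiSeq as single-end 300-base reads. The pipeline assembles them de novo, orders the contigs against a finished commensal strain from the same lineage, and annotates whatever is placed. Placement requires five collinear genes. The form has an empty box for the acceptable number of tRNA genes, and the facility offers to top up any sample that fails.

These drafts arise from joining overlapping reads until a repeat longer than a read makes the path ambiguous. The contig ends there, and the repeat is left out or becomes a fragment too short to meet our five-gene rule. Many E. coli tRNAs sit in just such places, so a nearly full-length draft could lack around half of them. I cannot put the reference count in the box. Removing only duplicates would still aim too high, because an array tends to disappear with all its genes.

Here is what I will do.

1. I will run our predictor on the reference, so that annotation differences are not mistaken for assembly losses.

2. I will list every tRNA in an rRNA operon or in a repetitive tandem array of roughly 300 bases or more.

3. I will calculate the expected count as the reference total minus everything on that list, keeping no copy from any locus. This is the step that matters most. A few genes will survive, so the answer is approximate.

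4. I will compare the listed loci with our actual contig breaks and revise the list.

5. I will put several trusted samples through the identical pipeline and centre the window on their median, with a margin beyond their spread. The form will state that only the ordered sequence is scanned.

6. I will align outliers to the reference. Absences at shared repeat breaks are acceptable, but a lone tRNA missing from unique sequence needs explaining.

The rough figure of one half comes from K-12 on a different platform and assembler, so step 5 is my check on whether it carries over.

A low tRNA count alone will not trigger a top-up, since more 300-base reads cannot cross those repeats. Contig number is a better guide to inadequate depth.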